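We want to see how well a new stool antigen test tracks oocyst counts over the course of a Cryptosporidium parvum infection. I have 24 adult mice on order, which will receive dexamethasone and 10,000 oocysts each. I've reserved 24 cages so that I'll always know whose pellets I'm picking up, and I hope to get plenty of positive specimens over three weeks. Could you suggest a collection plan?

Keep the mice in six cages of four, mark them, and collect pellets by standing each in a clean beaker for about ten minutes. That identifies every specimen without prolonged isolation, which can weaken this infection. Expect roughly six in ten lone mice to shed detectably, against over nine in ten grouped mice, with counts several times to tens of times lower. You could run short of positives. Sample everyone repeatedly and account for mouse and cage in the analysis. Evidence for the effect's size is thin, so pilot your yield first.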